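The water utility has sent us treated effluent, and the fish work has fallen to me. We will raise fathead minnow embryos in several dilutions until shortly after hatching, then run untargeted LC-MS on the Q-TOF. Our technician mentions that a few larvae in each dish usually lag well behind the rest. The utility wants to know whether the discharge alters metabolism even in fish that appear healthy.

Their question requires me to know which fish produced which profile. With a whole dish homogenized together, a few stunted larvae could move the average, and I might wrongly report an effect in healthy ones.

So my default is one minnow per sample, with its appearance recorded first. I will take 8–12 per dilution, including laggards and normal fish, freeze-dry them separately, and bead-mill each in 500 µL of 80% isopropanol before centrifuging. A mixture of surplus controls, diluted to match one animal, will monitor the instrument. I can then compare healthy-looking exposed fish directly with controls.

My worry is signal, though extra tissue does not always help. For four- to five-day zebrafish on a sensitive Q-TOF, ten larvae may offer no more quality-filtered features than one. Ion suppression or saturation might explain it, but that is unproven. Findings differ among labs, and minnows may differ too. Before committing, I will extract one, two and ten, compare what survives filtering, and fall back on pools only if individuals clearly miss coverage or compounds we need.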